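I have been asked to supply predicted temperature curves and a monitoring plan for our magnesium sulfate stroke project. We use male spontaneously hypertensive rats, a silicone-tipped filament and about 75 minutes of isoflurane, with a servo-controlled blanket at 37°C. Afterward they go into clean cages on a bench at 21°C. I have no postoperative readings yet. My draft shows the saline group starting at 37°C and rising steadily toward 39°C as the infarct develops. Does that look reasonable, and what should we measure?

A rat can be fully awake after isoflurane and still be unable to defend its temperature. The anesthetic opens skin vessels and suppresses heat production, and rapid clearance does not promptly restore control. Once your blanket is gone, the bench conditions matter greatly.

Redraw the saline curve so that it falls from 37°C to about 34.5°C roughly 45 minutes after waking, then drifts back over the next few hours. Make the group average a little shallower, since individuals reach bottom at different times.

Take out the climb to 39°C. With postoperative warming, this strain tends to run around 37–38°C in the hours after filament occlusion. Fever can appear when ischemia involves the hypothalamus, which depends on the filament and occlusion time, so add it only if your own animals show it.

The dip is based on limited evidence from rats without stroke. It is likely in yours, but the following plan will tell you.

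1. Try your recovery conditions on a few sham and stroke rats carrying implanted loggers set to five-minute intervals. Rectal checks beginning at two hours could miss the low point completely.
2. Measure the air right next to the cages, since a warmer bench will change the curve.
3. In the main experiment, stand every cage half on a 37°C mat for about six hours, letting the rat move toward or away from the heat.
4. Fix a threshold beforehand, such as 36°C. Compare magnesium and saline on each rat's minimum, time to minimum and time below threshold. Inspect the actual temperatures as well, because both groups could be equally hypothermic.
5. Continue logging through 24 hours. An occasional rat drops below 35°C after the mat is removed, so be ready to prolong warming.

Cooling protects the brain and might boost magnesium's effect, although that interaction is uncertain. Accept a benefit only once it holds in animals whose traces stayed normal.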